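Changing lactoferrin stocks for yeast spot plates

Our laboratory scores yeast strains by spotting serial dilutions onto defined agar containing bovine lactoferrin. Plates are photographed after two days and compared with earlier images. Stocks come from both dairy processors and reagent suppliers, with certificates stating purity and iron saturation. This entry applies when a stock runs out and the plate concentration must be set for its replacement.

1. Examine both stocks by SDS-PAGE at 2 and 100 μg per lane, then by MALDI-TOF. Overloading uncovers fragments that certificates omit.
2. Never convert doses by free iron sites alone. Intact protein may be some 16-fold weaker than fragment-rich powder, even with less bound iron, making sensitive strains look resistant.
3. Make three versions of each stock so that iron varies independently of source. Keep one untouched, dialyse one against pH 3 citrate and then water for a day each, and dialyse one after adding ferric nitrilotriacetate at two irons per protein.
4. Reassay protein to correct for dilution, and verify iron by ICP-MS.
5. Pour twofold series up to 1,024 μg/ml from one agar batch, and spot a reference strain on all of them together.
6. Judge source from the depleted versions and iron within each stock. Both comparisons are needed because loading can abolish even a potent powder's activity. Single-step differences are inconclusive.
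7. Adopt the concentration measured for the replacement. The fragment link rests on limited evidence, and the gap on agar may differ.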